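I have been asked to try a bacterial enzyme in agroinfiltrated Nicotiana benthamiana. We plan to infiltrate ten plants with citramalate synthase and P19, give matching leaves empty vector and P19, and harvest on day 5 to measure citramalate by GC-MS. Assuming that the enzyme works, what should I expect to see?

Background from the leaf's own metabolism is the first concern, but the empty-vector leaves will account for that.

I also notice a single measurement at the customary time, which can make anything slow look inactive. Rare sugar-binding proteins are missed that way when phage selection stops after the usual few rounds, before they are common enough to find. In these very leaves, cytosolic pathways for the polyester PHB can read blank on days 3–5, probably through slow accumulation, and call for re-infiltration on day 5 and harvest on day 13.

That error requires a product that is still below detection at harvest. Mine is citramalate, a soluble one-step product that is measurable in this system by day 5. I therefore expect a working enzyme to give a signal above the controls. I will infiltrate once, freeze the tissue on day 5 and run the analysis as planned.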